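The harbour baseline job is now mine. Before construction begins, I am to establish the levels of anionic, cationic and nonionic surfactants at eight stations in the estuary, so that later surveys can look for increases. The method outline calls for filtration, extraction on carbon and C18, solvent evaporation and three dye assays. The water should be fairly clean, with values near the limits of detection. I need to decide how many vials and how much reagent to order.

My order depends on whether each sample ends up as one extract or two. One would be cheaper. However, mixing the two eluates ahead of drying does pull down all three class readings in some estuarine water, and it can leave cationics undetected. I do not know whether ours is affected. A false absence now could make cationics found later look like the harbour's doing.

So I will dry the carbon and C18 eluates apart and bring each up in about 4 mL of water. Each must supply 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, which leaves little for spills. I will subtract each cartridge's procedural blank, add the amounts by class, and divide by the litres extracted.

These totals will still carry interference from within each extract, so I will record cationics as "at least" wherever I find anionics. I will also specify the same handling for the later surveys.

Eight stations make sixteen vials and forty-eight assays per round. I will order for that, plus replicates, standards and blanks.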